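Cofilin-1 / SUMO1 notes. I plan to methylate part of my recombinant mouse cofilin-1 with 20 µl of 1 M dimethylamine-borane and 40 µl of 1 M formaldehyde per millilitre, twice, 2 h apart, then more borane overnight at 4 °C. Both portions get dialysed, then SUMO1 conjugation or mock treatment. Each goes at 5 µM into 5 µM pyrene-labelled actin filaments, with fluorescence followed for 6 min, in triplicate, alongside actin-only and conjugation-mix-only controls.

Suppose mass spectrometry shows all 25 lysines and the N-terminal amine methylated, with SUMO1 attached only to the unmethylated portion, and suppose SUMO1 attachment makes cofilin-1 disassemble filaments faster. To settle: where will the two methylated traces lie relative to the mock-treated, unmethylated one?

Following your methylated cofilin through the steps, dialysis removes the small reagents, but the methyl groups stay. The protein then accepts no SUMO1, so its conjugation and mock tubes contain the same cofilin species. They should behave alike unless the mix itself has an effect, which your mix-only control largely checks.

That species, however, is not simply cofilin without SUMO1. You have modified 26 amines on a protein of about 166 residues. Dimethylation keeps the positive charge and often preserves a fold, but it adds bulk and removes hydrogen-bond donors. Cofilin contacts actin through its N-terminus and lysine-rich surfaces, including Lys96, Lys112 and Lys114, so complete methylation necessarily reaches the working surfaces. Small penalties at several contacts could easily rival the SUMO1 effect. Mass spectrometry confirms the chemistry without showing that activity survived. Any protein that precipitates is also left behind, so clarify it and remeasure the concentration after dialysis.

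The last step, from filament to fluorescence, matters too. Cofilin binding quenches pyrene-actin even when the filament stays intact, and at equimolar concentrations this can account for most of the drop. Weaker binding would give a higher trace whatever happened to disassembly, while a mild defect could be hidden if both proteins still coated the filaments.

I would expect the two methylated traces to lie together, but you cannot assume they will overlay the mock-treated, unmethylated one. My best guess is that they will fall more slowly and lie above it, towards actin alone, although the offset cannot be known without a test. Compare the two mock-treated proteins first by cosedimentation and by direct imaging of filament disassembly. If methylation impairs activity, a lack of response to the conjugation mix tells you little about SUMO1, and unmethylated cofilin incubated with nonconjugatable SUMO1 is the better control.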